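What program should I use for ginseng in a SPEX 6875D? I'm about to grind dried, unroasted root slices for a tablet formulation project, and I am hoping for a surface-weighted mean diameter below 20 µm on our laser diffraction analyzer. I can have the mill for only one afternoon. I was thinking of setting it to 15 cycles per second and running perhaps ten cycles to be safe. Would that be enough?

Set it to 10 cycles per second and run four cycles of 3 to 4 minutes. You should get roughly 15 µm, with a few coarse particles left. At 15 cycles per second, ginseng in that mill comes out about twice as coarse and stops improving after about four 3-minute cycles, so your ten would use up the afternoon and still miss the target. Don't split the difference, either, since 12 gives particles at least half again as large. Precool for 5 minutes, allow 1 minute between cycles, and keep the rate at 10.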